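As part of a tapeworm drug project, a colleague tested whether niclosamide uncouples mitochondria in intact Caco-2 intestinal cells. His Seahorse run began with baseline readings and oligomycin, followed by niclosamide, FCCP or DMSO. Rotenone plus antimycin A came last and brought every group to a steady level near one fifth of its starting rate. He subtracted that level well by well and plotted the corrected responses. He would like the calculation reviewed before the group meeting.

His calculation is appropriate. The thing to check before accepting this correction is whether the inhibitors actually suppressed respiration. In intact Echinococcus multilocularis germinal layer cells, they have been reported to leave oxygen consumption unchanged even though uncouplers still raise it. Under those conditions, the remainder cannot be called non-mitochondrial, and subtracting it leaves almost nothing to divide by.

Although this project concerns tapeworms, the measured cells are human, and the final injection produced a low, stable plateau in every group. He can use that plateau as his estimate of non-mitochondrial oxygen consumption and keep his plot.

Basal mitochondrial respiration is the last baseline reading minus the plateau, and the treated rate is the reading after the test compound minus the same plateau. He should present niclosamide beside DMSO and FCCP, state the concentrations, and base the comparison on independent experiments. A rise in the presence of oligomycin is consistent with uncoupling, and a fall in membrane potential measured with TMRE would strengthen that interpretation.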